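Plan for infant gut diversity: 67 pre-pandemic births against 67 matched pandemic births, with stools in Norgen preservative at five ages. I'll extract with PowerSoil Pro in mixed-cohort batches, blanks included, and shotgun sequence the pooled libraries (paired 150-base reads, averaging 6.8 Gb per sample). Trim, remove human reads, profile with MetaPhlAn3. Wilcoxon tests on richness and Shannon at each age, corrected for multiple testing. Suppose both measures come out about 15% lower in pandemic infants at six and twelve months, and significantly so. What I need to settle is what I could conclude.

MetaPhlAn3 detects species through reads mapping to their marker genes. Richness therefore rises with depth before flattening, whereas Shannon depends mostly on the commoner species and stabilises early.

Could unequal depth produce this gap? The pandemic samples would need to be systematically and substantially shallower. An average of 6.8 Gb is roughly 23 million read pairs, ample for simple infant communities, and mixed-cohort extraction with pooled sequencing gives no reason for one cohort to fall short. Random depth variation mostly adds scatter. Above all, missing a few very rare species would barely move Shannon, yet it also falls by 15%. Depth is not a credible explanation.

I can conclude that the pandemic-born infants had lower gut microbial diversity at six and twelve months than their matched pre-pandemic counterparts, by about 15% on both measures. Report the effect sizes, confidence intervals and corrected P values for all five ages. This is an association with birth period, and the comparison does not identify which pandemic-era change produced it.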